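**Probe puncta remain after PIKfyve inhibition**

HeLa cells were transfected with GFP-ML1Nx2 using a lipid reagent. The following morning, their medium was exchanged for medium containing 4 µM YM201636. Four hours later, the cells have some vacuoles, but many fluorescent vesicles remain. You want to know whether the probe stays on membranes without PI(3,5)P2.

**Possible cause:** Less inhibitor may be dissolved than you added. Transfection reagent left after a single exchange can make YM201636 precipitate in the dish, even when the stock is clear. Vacuoles offer little reassurance, since HeLa cells show mild vacuolation after four hours at 100 nM, one fortieth of your intended concentration.

**Remedy:**

1. Prepare the drug in fresh medium that has never touched transfection reagent.
2. Wash a new set of transfected cells at least three times with warm, drug-free complete medium, using about 2 mL per 35 mm dish each time. Handle all controls identically.
3. Add the drug and start the four hours.
4. Look for particles after dosing and before imaging, using the transfected vehicle control as a reference. If you find any, repeat with more washes before increasing the concentration.

**If puncta still remain:** Confirm that mock-transfected and untransfected cells vacuolate similarly, then try apilimod at about 30 to 100 nM for four hours. The probe's specificity is disputed, but persistent labelling is only informative once delivery has been checked.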